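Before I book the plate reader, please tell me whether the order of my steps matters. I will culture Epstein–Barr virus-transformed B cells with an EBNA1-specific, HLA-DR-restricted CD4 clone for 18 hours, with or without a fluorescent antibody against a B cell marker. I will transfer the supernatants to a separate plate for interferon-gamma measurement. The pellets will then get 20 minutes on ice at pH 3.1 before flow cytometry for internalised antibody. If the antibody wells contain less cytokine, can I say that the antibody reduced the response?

Interferon-gamma accumulates in the medium while the clone is in contact with its targets, so your reading records what happened during those 18 hours. Once the supernatant is in another plate, nothing done to the cells can alter it.

Order would matter if the acid came first. In Epstein–Barr virus-transformed B cells, 20 minutes on ice at pH 3.1 removes the epitopes that T cells detect on MHC class II as well as class I. The cells stay alive and present again later, but a CD4 assay begun straight afterwards would understate their original display.

Your acid step comes after the supernatants have been removed, and the pellets go only to the cytometer. It therefore cannot contribute to a difference in cytokine.

Run replicate wells with the usual isotype control and antigen-negative targets, and keep the readings within the standard curve. Subtract background and compare the conditions. If the specific antibody consistently gives less interferon-gamma than the isotype control, report that it reduced the response. Keep your steps in their present order and book the reader.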